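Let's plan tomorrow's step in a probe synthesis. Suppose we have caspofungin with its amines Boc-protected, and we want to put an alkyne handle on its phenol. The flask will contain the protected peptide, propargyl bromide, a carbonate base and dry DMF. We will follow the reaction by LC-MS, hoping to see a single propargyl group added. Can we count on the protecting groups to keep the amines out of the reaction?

Yes, we can. Some of you may hesitate because you remember a reaction in which protecting this molecule isn't enough. In copper-catalyzed click chemistry, Boc-protected propargyl caspofungin can give no triazole with fluorescein azide, while adding 2,2′-bipyridine gives a good yield. Different labs get different results there, so when you reach that step, include the ligand and check it against a tiny reaction that lacks it.

Now read tomorrow's reagent list again. There is no copper in it. We are running a substitution, in which the base removes the phenol's proton and the phenoxide displaces bromide. Whatever causes the trouble in the click reaction, this step has no metal catalyst for a ligand to assist. All we ask of Boc is its ordinary job of turning nucleophilic amines into much less reactive carbamates.

So here is what we do. First, confirm by LC-MS that the starting material is fully protected, because an amine left free could be alkylated too.

Second, dissolve it in dry DMF and add the carbonate. Keep the conditions mild, since this is a delicate peptide.

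Third, add a modest excess of propargyl bromide. Do that in the fume hood, because it is a toxic alkylating agent and will make your eyes stream.

Fourth, stir at room temperature and take samples for LC-MS. Replacing one hydrogen with a propargyl group adds 38 daltons, so that is the shift you want. A gain of 76 means that a second group has gone on, and you should stop before much of that accumulates.

Finally, work up the reaction without strong acid, which would remove the Boc groups, and purify the singly alkylated product.

Leave the bipyridine on the shelf tomorrow. We will rely on the Boc groups and run the alkylation in the usual way.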